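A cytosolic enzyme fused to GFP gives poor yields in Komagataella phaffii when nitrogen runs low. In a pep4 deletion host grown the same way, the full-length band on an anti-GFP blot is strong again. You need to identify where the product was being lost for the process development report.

The vacuole may be digesting the product, but better yield cannot establish that. Vacuolar proteolysis also supplies amino acids, so removing it could change the nutrient signals that destabilize a cytosolic protein. This explanation is unproven, so check your own strains.

First, stain both hosts with CMAC under ample and limiting nitrogen. Measure GFP inside and outside the vacuole, cell by cell, in several cultures. Product spared from vacuolar digestion should collect inside that compartment.

Next, examine the host that has Pep4 for luminal fluorescence and the protease-resistant GFP fragment near 27 kDa. Calculate free GFP / (free GFP + intact fusion). Delivery should raise this fraction during limitation, and the deletion should lower it.

Finally, run extracts with and without phosphatase. If the rescued product migrates faster and treatment erases the difference, suspect that a phosphorylation signal has been lost.

Name the vacuole if you find both accumulation there and Pep4-dependent GFP release. If the product stays cytosolic, report a possibly indirect dependence on Pep4 and leave the location open.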